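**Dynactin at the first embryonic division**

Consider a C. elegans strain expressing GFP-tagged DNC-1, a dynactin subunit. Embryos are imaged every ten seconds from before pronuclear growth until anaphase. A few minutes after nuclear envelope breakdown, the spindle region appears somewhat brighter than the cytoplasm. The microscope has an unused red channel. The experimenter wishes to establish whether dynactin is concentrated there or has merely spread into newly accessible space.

The decisive choice is the polymer used to represent passive entry. Dextran, although standard for permeability tests, accumulates in the spindle region, with similar timing across sizes. Using it as the denominator can flatten a real signal of around 1.5-fold. Polyethylene glycol (PEG) does not accumulate and is the better starting material.

1. Obtain nonreactive rhodamine-PEG. Try 40 kDa as an initial estimate, and confirm that intact pronuclei exclude it.
2. Inject the gonad and allow at least three hours before imaging.
3. Test the tracer by itself. Its spindle-to-cytoplasm ratio should climb to about one and stay there. A clear overshoot calls for another dye or polymer.
4. In each channel, calculate N(t) = S(t)/B, where S is mean spindle intensity with centrosomes masked and B is mean embryo intensity before pronuclear growth.
5. Once PEG levels off, calculate E(t) = N_dynactin(t)/N_PEG(t). Report both E and N, and recheck the tracer if they differ greatly.

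An E above one shows enrichment without establishing specific binding. The polymer difference is unexplained and rests on little evidence, and this division is not formally validated, so step 3 is essential.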